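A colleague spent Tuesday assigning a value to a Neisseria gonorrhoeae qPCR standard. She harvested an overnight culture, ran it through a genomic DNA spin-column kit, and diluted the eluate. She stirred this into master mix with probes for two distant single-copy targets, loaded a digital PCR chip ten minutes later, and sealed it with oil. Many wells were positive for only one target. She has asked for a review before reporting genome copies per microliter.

Keep the premixed run and apply the ordinary Poisson correction to each target separately. If q is the fraction of wells negative for a target, mean copies per well equals −ln(q). Divide by the well volume in microliters and multiply by the total dilution, including dilution into the reaction. Check that the two targets agree and the no-template control is clean, then report their average.

Loading order would matter if she were counting intact gonococci. PCR reagents can lyse those cells in the tube, scattering their DNA before it reaches the wells. For that measurement, cells go into the chip first in culture medium, followed by PCR mix and then oil.

Her sample, however, came from a DNA extraction column. The cells had already been deliberately lysed, so the master mix had none left to damage. Wells with only one target are expected because extraction shears chromosomes and separates distant loci. Each copy still counts in its own channel. Her procedure suits her question, and she has no reason to change it.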